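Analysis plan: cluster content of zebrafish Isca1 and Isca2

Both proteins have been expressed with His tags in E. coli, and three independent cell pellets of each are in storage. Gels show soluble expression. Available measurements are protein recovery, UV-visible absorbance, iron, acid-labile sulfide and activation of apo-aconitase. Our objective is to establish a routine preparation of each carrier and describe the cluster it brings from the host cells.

Standard practice would be to purify both carriers without oxygen, but this risks losing one that air would preserve. Of the mouse paralogs, ISCA2 handles anaerobic purification well, while tagged ISCA1 can precipitate and may be better recovered in air. Since results conflict across laboratories, we will check each zebrafish protein directly.

Every pellet will be divided for aerobic and anaerobic purification in matched buffers. Spectral shape will be the primary criterion, because iron and sulfide can remain bound after oxygen changes a cluster's type or ligands. A reproducible difference will select anaerobic purification regardless of recovery.

Only where spectra coincide will the higher cluster yield decide. Assuming one [2Fe–2S] per dimer, we will calculate:

Yield = moles of soluble monomer × min(iron per monomer, sulfide per monomer) / 2.

A protein recoverable solely in air will require independent cluster assignment by Mössbauer spectroscopy of ⁵⁷Fe-labeled cells, induced versus uninduced. That assignment will apply to the bacterial host only.

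Aconitase activation will be measured anaerobically with DTT, irrespective of the purification route.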